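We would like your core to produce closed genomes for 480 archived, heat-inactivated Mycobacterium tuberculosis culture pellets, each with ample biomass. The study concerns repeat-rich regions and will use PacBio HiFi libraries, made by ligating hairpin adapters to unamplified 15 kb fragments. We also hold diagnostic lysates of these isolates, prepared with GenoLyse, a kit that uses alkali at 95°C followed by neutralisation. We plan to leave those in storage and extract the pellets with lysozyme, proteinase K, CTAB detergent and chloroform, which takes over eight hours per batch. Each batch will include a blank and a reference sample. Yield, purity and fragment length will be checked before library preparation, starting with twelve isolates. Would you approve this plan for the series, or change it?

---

With 480 isolates and more than eight hours per batch, the first thing to ask is whether your existing lysates could spare you the extraction. Alkali at 95°C separates DNA strands, and neutralising a complex genomic mixture does not restore long, clean duplexes. That is acceptable for diagnostic PCR, but hairpin ligation needs double-stranded ends, and HiFi sequencing reads around an intact duplex. The treatment probably shortens the DNA too. Cleanup would not reverse this, and amplification would introduce bias and chimeras in the GC-rich repeats you want to study. The lysates are therefore no substitute.

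Next I would ask whether heat inactivation has done the same to the pellets. You have not given the temperature, so some damage is possible. However, heating cells near neutral pH is much gentler than hot alkali, and this genome's roughly 65% GC content helps it resist melting. As a matter of general knowledge about this organism, heat-killed cultures are a usual starting material for CTAB extraction. Your first twelve isolates will show whether this archive yields enough long DNA before the rest is committed.

The waxy envelope could limit recovery or contaminate the DNA with lipid and polysaccharide. You have ample biomass, though, and CTAB with chloroform is well suited to removing those contaminants, with your purity check covering carryover. Bead beating would be faster, but it risks sacrificing the fragment length you need. The blank and reference sample will help separate a bad batch from a poor pellet.

Finally, could 15 kb be too short for closure? The chromosome is about 4.4 Mb, and its usual troublesome repeats, including IS6110 copies and the PE and PPE genes, are generally short enough for such reads to span. An occasional large duplication might remain unresolved, but that does not justify redesigning the series.

I am confident that the slow extraction is worth its cost, and I would approve the plan unchanged. Leave the lysates in storage and start with the twelve pellets.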